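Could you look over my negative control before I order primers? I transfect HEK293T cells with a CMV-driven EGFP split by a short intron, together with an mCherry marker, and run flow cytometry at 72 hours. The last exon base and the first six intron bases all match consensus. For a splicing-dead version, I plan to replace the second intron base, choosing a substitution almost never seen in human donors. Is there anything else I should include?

Change the first intron base as well. Your single mutant is likely to give a substantial EGFP-positive population, perhaps close to the parent's. Rarity in the genome says little about this assay, because consensus flanks probably keep U1 bound and abundant plasmid lets inefficient splicing carry cells over the gate.

Here is how I would proceed.

1. Make the double donor mutant your intended dark control. As a backup, combine your original substitution with an altered last exon base or altered intron positions three to six.

2. Transfect these, the single mutant and the parent in separate wells, each with mCherry. Add an mCherry-only well to define background.

3. Select mCherry-positive cells and apply one EGFP gate throughout. Record median intensity too, since the percentage can saturate while brightness falls.

4. Accept a control only if it matches the mCherry-only well.

This pattern is known from just one intron, which is why you should test yours. If the single mutant glows, you would still need RNA measurements to say how efficiently it splices or which junction it uses.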